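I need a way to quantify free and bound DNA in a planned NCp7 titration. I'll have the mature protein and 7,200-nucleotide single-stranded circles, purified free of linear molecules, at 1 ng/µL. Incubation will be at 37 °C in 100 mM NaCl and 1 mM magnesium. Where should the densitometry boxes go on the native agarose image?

Broken circles could confuse the bands, but the purification deals with those. The real difficulty is assigning positions to something whose size isn't fixed. Any long, limp chain can be bunched up by a bridging partner, and the saving in friction may exceed the cost of carrying it.

If NCp7 bunches my circles and I box everything at or below the control band as free, I'll badly undercount binding.

In this dilute, magnesium-containing mixture, compacted circles do overtake free DNA, furthest at one protein per 8–10 nucleotides, or about 0.3–0.4 µM. I'll titrate through that range on a long overnight gel and draw four boxes: ahead of the control for compaction, level for no detectable shift, just behind for probable coating, and smear plus well for aggregation. That last is a separate process which grows with excess protein, so I'll report it in its own column.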